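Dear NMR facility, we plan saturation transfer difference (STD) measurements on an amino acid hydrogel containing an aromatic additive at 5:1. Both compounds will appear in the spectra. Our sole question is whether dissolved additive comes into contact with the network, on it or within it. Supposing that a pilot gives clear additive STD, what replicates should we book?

This resembles a protein binding experiment, except that the host assembles itself and has no fixed number of sites. In such gels an additive may join the fibres while the gelator's STD drops, so that apparent displacement conceals stiffening. That could well happen in your tubes.

It misleads, however, only when the signals are used to infer competition or mechanical strength. You are asking about contact of either kind, and a molecule that visits the surface and one that enters and leaves the fibre both count as yes.

Book the ordinary series, with three independently prepared gels and an additive-only solution to exclude direct saturation. Irradiate at 0 ppm against a 40 ppm reference, for times from 0.25 to 6 seconds. If additive STD builds up in the gels and is absent from the solution, report contact.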